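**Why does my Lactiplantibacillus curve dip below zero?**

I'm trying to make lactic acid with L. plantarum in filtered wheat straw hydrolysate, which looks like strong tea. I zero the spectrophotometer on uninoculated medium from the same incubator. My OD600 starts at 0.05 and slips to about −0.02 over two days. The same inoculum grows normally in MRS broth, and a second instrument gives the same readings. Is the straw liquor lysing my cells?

**Best answer:** Those readings cannot establish lysis. Losing every cell should only bring you back to about zero. A reproducibly negative value suggests that your culture's background is now lower than the blank's, and that difference could be hiding growth.

Clostridium thermocellum, tolerant or wild type, can fade poplar hydrolysate enough to produce negative values like these. I can't say whether your bacterium does that to straw, but you can find out.

Set up fresh replicates and zero on water. At inoculation and each later sampling, measure the mixed broth, pellet the cells, and measure the clear liquid straight away in the same cuvette at the same dilution. Broth minus liquid is your cell OD. An increase larger than replicate variation indicates growth.

Give the uninoculated medium the same treatment to catch precipitation. Its supernatant reading minus your culture's supernatant reading estimates how much signal you were missing.

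Verify the correction with cell counts, especially if the curve stays level. Lactate gained since inoculation supports activity, but cells can make acid without multiplying.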